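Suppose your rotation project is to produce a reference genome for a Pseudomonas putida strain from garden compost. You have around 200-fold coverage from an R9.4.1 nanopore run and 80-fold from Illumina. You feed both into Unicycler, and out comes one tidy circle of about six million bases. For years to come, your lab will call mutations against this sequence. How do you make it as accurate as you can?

Run medaka before you polish with the short reads. That choice matters most, and it will feel wrong, because medaka takes an assembly with tens of errors and hands you one with thousands.

But ask what kind of errors they are. The new ones are mostly homopolymer indels, which Illumina reads correct easily. Many of the old ones probably lie in repeats, where short reads are little help and long reads can make repairs. Skip medaka and you typically finish with several dozen errors. Include it and you can often count them on your fingers.

Here is the whole procedure. First, assemble. You used Unicycler, and Flye would end up similarly accurate. Second, if you wish, run four Racon rounds, although they buy very little. Third, run medaka once with the model for your basecaller, and do not use Racon after it. Fourth, run NextPolish with the Illumina reads. One round often does the job, and four is the thorough choice. Adding Polypolish afterwards is unnecessary.

Never omit that fourth step, and choose substitutes carefully. Four rounds of POLCA work about as well, whereas Pilon and especially ntEdit fail to undo all the damage. If you will only count substitutions, expect less benefit and consider ending with Polypolish or POLCA instead.

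Finally, check your result. The evidence comes from a narrow range of Salmonella, it does not cover R10 reads or newer software, and thin or patchy Illumina coverage can wipe out the advantage. So finish the genome both with and without medaka. If you have a HiFi reference, mask positions with depth below 40, mapping quality below 40, or a second allele at least 40% as abundant as the first. Align with MUMmer, count substitutions and indels separately, and multiply each count by assembly length over aligned length. Treat a gap of a few errors as a tie. With no reference, examine both read sets wherever your two finished versions disagree, particularly in repeats and homopolymers.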